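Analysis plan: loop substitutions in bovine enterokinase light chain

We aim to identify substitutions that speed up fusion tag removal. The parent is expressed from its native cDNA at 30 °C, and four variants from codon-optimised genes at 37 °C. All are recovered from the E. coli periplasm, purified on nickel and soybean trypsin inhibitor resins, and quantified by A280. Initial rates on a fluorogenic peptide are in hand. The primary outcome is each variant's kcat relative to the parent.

Existing constants will be reported as apparent, with mutation and expression conditions confounded. Codon usage and growth temperature can shift an identical protein's apparent kcat severalfold, even after inhibitor purification, probably because impaired molecules still bind and contribute to A280.

Before attributing any effect to a substitution, we will rebuild all variants in the parent cDNA, altering only the mutated codons, and produce all five proteins identically at 30 °C. Because evidence for this effect is limited, we will titrate active sites and judge differences against the spread among independent preparations.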